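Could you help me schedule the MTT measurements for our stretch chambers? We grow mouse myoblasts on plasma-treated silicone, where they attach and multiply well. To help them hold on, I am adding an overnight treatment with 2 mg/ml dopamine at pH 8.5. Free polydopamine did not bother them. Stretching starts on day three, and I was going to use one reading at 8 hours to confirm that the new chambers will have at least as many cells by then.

Add readings at 24, 48 and 72 hours, because the early one could mislead you. On silicone that already supports growth, polydopamine can improve attachment while slowing division through contact, which your free-material test would miss. Expect coated chambers to lead at 8 hours and trail by day three. Divide each blank-corrected reading by its time-matched uncoated control, and count cells by DNA in parallel chambers. Lower totals with equal signal per cell mean fewer, normally active myoblasts. Not every laboratory sees this, so measure the gap before scheduling stretches.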